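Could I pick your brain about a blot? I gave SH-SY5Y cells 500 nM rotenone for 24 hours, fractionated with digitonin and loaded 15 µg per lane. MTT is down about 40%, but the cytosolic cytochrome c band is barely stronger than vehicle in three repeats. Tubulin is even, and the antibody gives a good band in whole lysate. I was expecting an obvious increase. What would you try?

My best bet is that few of the cells you're harvesting have released cytochrome c. Rotenone slows metabolism and growth, so MTT can fall 40% with little apoptosis.

I'd run vehicle and rotenone at 24 and 48 hours beside 1 µM staurosporine for four hours. Blot both cytosol and pellet, and check cleaved PARP in whole lysate.

- If staurosporine shows release and rotenone gives little PARP cleavage, the assay is fine. Use 48 hours or try 1 µM rotenone.
- If rotenone cleaves PARP without showing release, you may be discarding the dying cells. Pool the medium and washes at 500 g for five minutes, and add that pellet back. Try 12 to 16 hours too, since late apoptotic cells leak cytochrome c.
- If the vehicle band is substantial and staurosporine adds little, digitonin is probably damaging mitochondria. Titrate 50 to 200 µg/mL for five minutes on ice at a fixed cell density, choosing the lowest dose that releases most of the LDH or GAPDH. Even tubulin won't reveal this damage.

If the blot stays ambiguous, stain for cytochrome c and TOM20 and count cells with diffuse cytochrome c, which picks up a small responding minority. Adding 10 to 20 µM Q-VD-OPh during treatment keeps those cells attached without blocking release.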